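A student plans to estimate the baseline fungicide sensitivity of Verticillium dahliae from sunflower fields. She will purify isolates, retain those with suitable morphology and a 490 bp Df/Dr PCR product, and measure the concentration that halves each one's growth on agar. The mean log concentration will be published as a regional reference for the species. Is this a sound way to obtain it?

The plan needs an identity check, as we can derive from how isolates enter the average.

A gel records product length, and pure-culture DNA from Gibellulopsis nigrescens can give the same Df/Dr band as V. dahliae. Considering just these two fungi, let p be the fraction of morphologically acceptable isolates that are V. dahliae, s their chance of giving the band, and f that chance for G. nigrescens. The misnamed share of retained isolates is

w = (1 − p)f / [ps + (1 − p)f].

If the species have mean log concentrations V and G, her expected average is V + w(G − V). Collecting more isolates does not shrink that bias. Nor can she borrow a value for f, because the effect is known from one laboratory, has no established cause and may vanish under other conditions.

She must therefore look for it locally. She should run fresh DNA from two or three authenticated G. nigrescens isolates at her highest routine input and a tenfold dilution, together with V. dahliae, extraction blanks and no-template controls, and sequence unexpected products. A Gibellulopsis read shows cross-priming, making higher stringency worth trying first. A V. dahliae read suggests contamination and calls for decontaminating, repurifying and re-extracting. A G. nigrescens control then stays in every screen.

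If any of those isolates amplifies, every positive unknown needs confirmation. If none does, the screen remains useful, but a few controls cannot prove that f is zero. Publication requires evidence beyond length.

ITS supplies it. She should Sanger-sequence the ITS1/ITS4 product from a 20 µL reaction with 0.5 µM of each primer, 2 mM MgCl₂ and 5 µL of template diluted 1:49, repeating unusable reads. Alignment with trusted references, trimming to equal length and a tree rooted on G. nigrescens NR_149327 then separate the genera. The best BLAST match is no substitute, as it can misname V. dahliae as V. longisporum.

She should calculate the baseline only from isolates that the tree supports.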